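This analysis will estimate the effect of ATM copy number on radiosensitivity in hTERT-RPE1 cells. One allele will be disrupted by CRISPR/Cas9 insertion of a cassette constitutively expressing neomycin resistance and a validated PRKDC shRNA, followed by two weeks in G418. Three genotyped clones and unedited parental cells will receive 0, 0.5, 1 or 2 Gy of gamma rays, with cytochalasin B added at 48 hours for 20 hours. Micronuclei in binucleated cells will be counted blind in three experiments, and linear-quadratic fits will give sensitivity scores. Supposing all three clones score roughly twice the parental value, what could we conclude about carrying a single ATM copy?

Let's list what the clones have received that the parental cells haven't. They have lost one ATM allele, been through Cas9, G418 and cloning, and gained a cassette that continuously expresses a PRKDC shRNA.

That shRNA matters because PRKDC encodes DNA-PKcs, a central component of non-homologous end joining, the main route for repairing radiation-induced double-strand breaks. Knocking it down leaves broken or misjoined chromosomes, which become the micronuclei we count. The hairpin is validated, constitutive and integrated, and G418 selects for cells expressing the cassette, so we should expect knockdown to persist through irradiation. It could plausibly produce a twofold increase by itself, whereas losing one ATM allele generally has a modest effect. Low DNA-PKcs can also reduce ATM protein, further blurring the dosage comparison.

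Selection and cloning could introduce their own differences, but chance changes are unlikely to double the score in all three clones. Their agreement cannot exclude the shRNA, because all three carry it.

So we could conclude that the engineered clones are about twice as radiosensitive by this assay, but we could not attribute that to a single ATM copy. DNA-PKcs knockdown probably contributes and might explain all of it. We should remake the heterozygotes without the shRNA, or excise it, confirm normal DNA-PKcs levels, and compare them with similarly selected clones carrying two intact ATM alleles. Placing the existing cassette at a neutral locus would show how much sensitivity it causes alone.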